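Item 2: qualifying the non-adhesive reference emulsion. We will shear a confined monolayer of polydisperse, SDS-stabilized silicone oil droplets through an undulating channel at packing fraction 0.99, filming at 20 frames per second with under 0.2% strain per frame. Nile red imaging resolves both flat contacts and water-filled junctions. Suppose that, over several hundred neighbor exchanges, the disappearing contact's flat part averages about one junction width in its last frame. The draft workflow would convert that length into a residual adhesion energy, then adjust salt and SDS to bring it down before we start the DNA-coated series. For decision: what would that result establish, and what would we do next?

The conversion compares the last filmed contact with an ideal non-adhesive contact that shrinks to zero, through equilibrium shapes, as two junctions meet. It assigns any leftover length to adhesion. But the filmed contact also differs from that ideal in being caught up to 50 milliseconds before it disappears, in a packing that may already be out of equilibrium.

At first the small strain step reassures me. At packing fraction 0.99, a junction is roughly a few tenths of a droplet radius wide, and 0.2% strain should change a smoothly responding contact by far less. Yet that assumes the imposed shear sets the pace to the end. A compressed, disordered packing stores surface energy and can lose stability while a contact still has finite length. Capillarity then finishes the exchange at a speed set by viscosity and wall drag, potentially within one frame. The last image would show roughly the length at which stability was lost, even with no attraction at all. Slower shearing would not remove that length, and several hundred events would only measure it more precisely.

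Poor resolution is a lesser concern, since Nile red distinguishes the flats from the junctions. Confinement matters more, because the droplets also curve between floor and ceiling, so their stability threshold need not match a two-dimensional construction. A length of about one junction width is just the scale I would expect geometry to supply.

Real adhesion remains possible, through micellar depletion or salt screening. However, adjusting SDS and salt can also change tension and interfacial mobility, so a shorter final contact would not prove that adhesion had fallen.

I would record the result as a last-observed contact length for this geometry and frame rate, establishing neither adhesion nor its absence, and drop the energy conversion. Next I would watch touching droplet pairs at rest, diluted in the same aqueous phase. If they stay rounded and part freely, we keep the formulation and start the DNA series. Only if they hold a finite contact angle and resist separation should we adjust salt and SDS.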